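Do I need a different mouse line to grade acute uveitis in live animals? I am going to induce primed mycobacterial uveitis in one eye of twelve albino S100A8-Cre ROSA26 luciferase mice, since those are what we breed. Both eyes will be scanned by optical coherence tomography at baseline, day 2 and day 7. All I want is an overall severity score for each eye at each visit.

Your current mice are fine for this. The line causes trouble when the readout is live bioluminescence. In that setting S100A8-Cre does not consistently distinguish the acutely inflamed eye from the other one, and LysM-Cre is the better reporter of the myeloid influx.

You are scoring optical coherence tomography scans, which are formed from the instrument's own light scattered back by tissue. Glowing skin and impaired luciferase are the two suggested explanations for the reporter problem, and neither would affect such a scan. You also have no need to identify cell types, so the driver plays no part in your result.

Use the same scan settings and positions at each visit, and keep the corneas moist during anesthesia. Capture the anterior chamber as well as the vitreous and retina. Have someone masked to eye and time point apply an established grading scale, then compare each injected eye with its baseline and its fellow. Go ahead with the twelve mice and grade them by tomography as planned.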